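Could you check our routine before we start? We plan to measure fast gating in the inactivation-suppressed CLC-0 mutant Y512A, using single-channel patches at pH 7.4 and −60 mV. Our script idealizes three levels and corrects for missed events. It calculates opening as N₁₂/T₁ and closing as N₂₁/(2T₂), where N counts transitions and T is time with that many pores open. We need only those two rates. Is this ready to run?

Most people would ask about brief events lost to filtering, but your script already corrects for those.

What caught my eye was the reliance on a disabling mutation, since these often leave activity that gets assigned to another process. Y512A still shuts its slow gate frequently in your conditions. When those intervals are counted as time available for fast opening, the opening rate comes out too low.

That bias needs zero-current time in the denominator, and neither of your formulas contains any. Whenever one or two pores conduct, the shared slow gate must be open. A slow closure simply pauses both your clock and your count of steps between those levels, leaving their ratio intact. Run the script as written and report the two rates.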